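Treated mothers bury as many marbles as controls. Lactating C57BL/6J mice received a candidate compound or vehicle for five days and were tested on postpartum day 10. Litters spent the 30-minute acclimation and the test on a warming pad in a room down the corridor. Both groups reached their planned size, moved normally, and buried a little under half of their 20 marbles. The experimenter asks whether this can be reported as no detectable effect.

Yes, report it that way. A null result is uninformative when dams are tested with their pups, because controls then bury about one marble and a drug has almost nothing to reduce. Here the litters were in another room and the controls buried plenty, so a decrease had room to appear.

Run the planned comparison and give the treated-minus-vehicle difference with its 95% confidence interval, which shows how large a reduction remains plausible. State that this regimen did not detectably reduce burying during pup separation. The assay needs no repair.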